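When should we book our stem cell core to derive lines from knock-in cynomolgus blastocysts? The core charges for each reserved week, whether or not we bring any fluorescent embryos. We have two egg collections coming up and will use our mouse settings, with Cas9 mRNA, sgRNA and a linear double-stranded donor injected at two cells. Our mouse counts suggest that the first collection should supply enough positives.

Hold off booking, because that forecast assumes a mouse advantage that monkeys seem to lack. Cynomolgus zygotes are the best bet, with yields dropping substantially at two cells and further at four, despite the approach of genome activation.

Move injection forward to when both pronuclei become visible. To steer more breaks toward donor repair, transiently knock down POLQ using three or four guides (50 ng/µl each) and CasRx mRNA (100 ng/µl).

The size of these effects is uncertain, and the evidence does not cover line derivation. Count positive blastocysts per injected zygote in your first collection, then book provisionally for the second.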